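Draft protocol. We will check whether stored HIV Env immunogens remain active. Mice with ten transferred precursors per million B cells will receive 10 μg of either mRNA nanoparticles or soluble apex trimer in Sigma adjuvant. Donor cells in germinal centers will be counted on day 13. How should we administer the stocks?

Comments. It is tempting to write one procedure for two unlike products, but a uniform test shortchanges whichever product it fits worse. Bacterial mutants tested only at the indole dose that protects their parent from antibiotics can similarly seem unprotected, though another dose works.

If you copy the mRNA's intramuscular route, you may discard good protein as spoiled. Even before storage, this formulation barely primes rare precursors from muscle, while the same dose works intraperitoneally. The reason is unsettled.

1. Mix the trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes.
2. Inject it intraperitoneally, and judge its activity from the spleen.
3. Give mRNA in the thigh, and collect inguinal nodes.
4. Treat any intramuscular protein group only as an extra route control.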